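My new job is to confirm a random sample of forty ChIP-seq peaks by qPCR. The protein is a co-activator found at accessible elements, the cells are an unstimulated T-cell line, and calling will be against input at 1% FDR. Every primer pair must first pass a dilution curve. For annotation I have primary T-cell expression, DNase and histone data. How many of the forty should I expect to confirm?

Poor amplification is the obvious hazard, but the dilution curves will screen that out. What gives me pause is the temptation to turn a statistical error rate into a forecast for another assay. That rate covers chance fluctuations relative to a control, and anything else that produces a hit goes uncounted.

Here it would promise thirty-nine or forty successes. Yet for proteins like mine, a quarter or more of significant peaks can fall outside accessible chromatin, chiefly at distal positions, and most of those don't confirm. The reason isn't known. Allowing for a few failures among open peaks too, thirty or fewer wouldn't be surprising, and I might wrongly condemn a usable ChIP.

The list worth confirming contains only peaks that overlap DNase-sensitive regions, and the primary T-cell map will do for making it. I'll intersect that map with each peak's most enriched 250 bp. Then I'll divide my forty assays about equally among randomly chosen retained peaks, excluded peaks and peakless open regions, testing two independent ChIPs. I expect most retained peaks, and few of the others, to reach twofold over negative regions.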